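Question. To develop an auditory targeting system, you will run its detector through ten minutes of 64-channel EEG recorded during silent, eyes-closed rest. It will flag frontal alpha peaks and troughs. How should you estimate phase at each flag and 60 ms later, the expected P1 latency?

Model answer. Reading phase shortly after a trigger raises the question of what else a two-sided filter would include. When triggers produce loud sounds, correctly opposed conditions can seem almost aligned by P1, probably because the filter carries subsequent evoked waves backward.

These flags, though, are placed in a silent recording. There is no evoked wave to carry, and zero-phase filtering is suitable for stimulus-free data.

Find the individual alpha frequency, band-pass the continuous record around it forward and backward, and apply the Hilbert transform. Discard the record's edges as usual, read the angles at each flag and 60 ms afterwards, and report each condition's circular mean and consistency.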